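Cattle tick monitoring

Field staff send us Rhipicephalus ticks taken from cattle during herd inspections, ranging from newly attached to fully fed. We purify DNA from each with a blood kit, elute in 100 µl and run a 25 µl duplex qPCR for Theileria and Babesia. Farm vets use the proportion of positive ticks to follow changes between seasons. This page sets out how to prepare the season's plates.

1. Start with 2 µl of undiluted extract in duplicate. Adding more can lower the positive count, because ticks from animals may carry inhibitors through purification at any feeding stage.
2. Select 40–50 negative extracts across all feeding stages. Unfed colony ticks would give false reassurance.
3. Add both targets to the master mix at 10,000 copies per reaction. Test the extracts at 2, 5 and 10 µl with a spike-only control, which shows that the spike works.
4. Record Cq and count blank results for each parasite. Affected reactions usually vanish altogether, so an average Cq hides them, and a Theileria signal does not clear Babesia.
5. Approve only a volume without failures, reducing it further if needed. With 50 clean extracts, the upper 95% failure limit is about 6%.
6. Rerun any negatives obtained at higher volumes before reporting, since they may be false.
7. Repeat the panel whenever the chemistry changes. The evidence is limited to Ixodes and is inconsistent between labs, so our own counts decide.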